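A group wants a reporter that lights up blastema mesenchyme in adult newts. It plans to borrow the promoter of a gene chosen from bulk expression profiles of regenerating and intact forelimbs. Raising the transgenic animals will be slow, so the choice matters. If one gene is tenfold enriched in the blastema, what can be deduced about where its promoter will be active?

Begin with how the measurement arises. Extraction pools RNA from every cell type. Let f be the share of the RNA supplied by a cell type, and e the target's abundance within that type's RNA. The bulk level is the sum of f × e over all types.

Newt erythrocytes are nucleated and contain transcripts, including those for growth factors and metalloproteases, so they need their own term:

Bulk level = f(red) × e(red) + [1 − f(red)] × e(other).

Enrichment is this quantity in blastema divided by the same quantity in intact limb. For a gene confined to red cells, it reduces to:

Enrichment = (fold change in f(red)) × (fold change in e(red)).

A tenfold value is thus possible with no mesenchymal expression at all. Red cells do accumulate in adult blastema vessels, and Newtic1, the one established example, is enriched in bulk yet marks them. Either factor might produce its rise. Since labs disagree in their results, the red cell term has to be checked for the group's own gene.

One ratio cannot determine several unknowns, so further observations follow.

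1. To learn whether blood could contribute, assay whole blood. A negative does not set e(red) to zero at the wound, where the cells may differ.

2. To separate red cells from leukocytes after a positive, wash blood cells on a 15 µm mesh, centrifuge the retained fraction through 30% Ficoll PM400 at 100 g for 20 minutes, and assay the pellet.

3. To observe the terms in place, stain sections and identify erythrocytes and vessel walls. This is the decisive step. Use the profiled stage, because clumps enlarge over weeks.

4. To distinguish making a protein from receiving it, try in situ hybridization with globin. Target RNA concentrated in globin-positive cells points to the red term.

The tenfold figure describes whole tissue. Build the reporter from a gene whose expression has been located in mesenchyme.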